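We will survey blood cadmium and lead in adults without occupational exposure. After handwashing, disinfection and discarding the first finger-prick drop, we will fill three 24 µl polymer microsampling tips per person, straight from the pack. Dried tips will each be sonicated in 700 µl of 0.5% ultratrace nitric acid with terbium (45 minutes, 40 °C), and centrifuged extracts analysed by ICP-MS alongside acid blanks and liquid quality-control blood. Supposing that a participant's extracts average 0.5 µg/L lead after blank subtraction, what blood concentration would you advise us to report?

Let's do the arithmetic first. We extract 24 µl into 700 µl, a dilution of about 29-fold, so 0.5 µg/L corresponds to about 14.6 µg/L in blood. That is believable for an unexposed adult, but it amounts to only 0.35 ng of lead per tip.

Now we ask what the sample touched that the controls didn't. The acid blanks and liquid quality-control blood never meet a tip. Porous polymer straight from the pack can carry trace metals from manufacture, and warm acid with sonication is an effective way to release them. Just 0.1 ng would add about 4 µg/L to our result, and a few tenths of a nanogram could explain all of it. Such amounts are quite plausible in material not certified for trace metals. Subtracting acid blanks leaves this contribution intact, terbium cannot correct it, and three similarly contaminated tips could agree nicely. Cadmium needs the same scrutiny.

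Incomplete recovery from dried blood would also escape the liquid controls, although nitric acid should extract most of the lead. That is probably a smaller error, and we can't assume it offsets contamination.

We should therefore not report a blood concentration yet. The 14.6 µg/L represents blood plus tip, and the true value is probably lower, perhaps substantially. We need to extract unfilled tips from each lot and run reference blood dried on tips. If the background is small and consistent, we report 29.2 times the tip-blank-corrected extract concentration, allowing for recovery. Otherwise, we need validated acid-prewashed tips or trace-element blood tubes before collecting the survey samples.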